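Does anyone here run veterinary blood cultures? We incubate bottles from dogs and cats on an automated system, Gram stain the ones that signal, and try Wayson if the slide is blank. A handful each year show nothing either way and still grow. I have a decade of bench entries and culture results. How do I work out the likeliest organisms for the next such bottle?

Most people would reach for their overall isolate frequencies, but a rare group that often escapes microscopy can outnumber a common one that seldom does. In adult humans, yeasts, usually Candida albicans, may account for around half of twice-missed isolates. Don't assume that number holds for pets.

Split your records by organism group. Within each, divide initial Gram misses by all isolates, then Wayson misses by Gram misses. Multiply those two rates by the group's current prevalence, and divide by the sum across groups. That gives each group's probability, provided the bottle grows.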